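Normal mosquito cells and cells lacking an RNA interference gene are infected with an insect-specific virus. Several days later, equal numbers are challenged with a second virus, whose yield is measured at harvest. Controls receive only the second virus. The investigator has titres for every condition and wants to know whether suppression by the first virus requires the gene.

Yield roughly equals baseline yield × H × S, where H is the fraction of productive capacity surviving the first infection and S is the fraction escaping true exclusion. Measured exclusion therefore equals −log10(H) − log10(S). Without RNA interference, damage can shrink H enough to mimic exclusion even when S equals one. Neither equal seeding nor challenge-only controls reveal H. Therefore, follow first-virus-only cultures through harvest using microscopy and MTT, calculating 100 × infected signal / mock signal per line. This indicates damage without measuring H exactly. Until viability is comparable, the gene cannot be called dispensable.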